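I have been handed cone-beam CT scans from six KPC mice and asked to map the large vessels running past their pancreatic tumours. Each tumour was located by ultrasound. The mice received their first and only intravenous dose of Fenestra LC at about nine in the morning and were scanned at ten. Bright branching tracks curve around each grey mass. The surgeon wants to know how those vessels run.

Could any of this brightness be tumour tissue? That would concern me a day after injection, when Fenestra LC has accumulated in KPC tumours and patches can match liver, or for several days afterwards. These scans were taken at one hour, with no earlier dose to linger, so the agent mainly shows blood vessels.

I will segment as usual, placing seeds in the aorta, vena cava and portal vein, growing along connected bright branches, and checking continuity slice by slice. Then I will mark the tumour positions from ultrasound and send the maps.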